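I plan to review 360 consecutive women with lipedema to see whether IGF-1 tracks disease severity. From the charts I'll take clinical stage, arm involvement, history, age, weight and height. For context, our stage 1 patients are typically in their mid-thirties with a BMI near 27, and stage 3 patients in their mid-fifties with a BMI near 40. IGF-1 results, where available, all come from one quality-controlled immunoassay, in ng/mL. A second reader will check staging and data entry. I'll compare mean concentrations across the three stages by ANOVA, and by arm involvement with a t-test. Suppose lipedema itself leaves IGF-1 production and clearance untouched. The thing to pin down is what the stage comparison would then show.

I start with what the assay sees, which is circulating IGF-1, made mostly by the liver under growth hormone drive. It will register anything that changes that drive, whether or not lipedema is involved.

Age is the big one. I'd roughly expect 160–180 ng/mL in the mid-thirties and 120–140 in the mid-fifties, depending on the assay. Severe obesity suppresses growth hormone and may lower IGF-1 further, though less predictably. Against a between-person standard deviation of roughly 40–50 ng/mL, the age gap alone is large enough to detect unless few charts have results. Assay quality control and a second reader can't remove it, because the concentrations and stages are correct.

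So even with no lipedema effect, I expect mean IGF-1 to fall from stage 1 to stage 3, by roughly 20–30%, probably with a significant ANOVA. Arm involvement could inherit the same pattern if it tracks age or weight. I'd use age-specific standard deviation scores, or model age directly, and adjust for BMI, checking that the stages overlap enough to compare. Under your supposition, the stage effect should then largely disappear.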